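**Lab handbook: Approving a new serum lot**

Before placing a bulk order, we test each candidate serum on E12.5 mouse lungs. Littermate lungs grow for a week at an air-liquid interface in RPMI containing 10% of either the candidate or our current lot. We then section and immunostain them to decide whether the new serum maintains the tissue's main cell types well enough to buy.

A hasty assessment would reject good serum because the explants lack a WT1 or ALDH1A2 border or stain poorly for KDR. All three can be unreliable after a week in ordinary cultures.

1. **Stain current-lot explants first.** They show what acceptable tissue looks like at this age. Evidence on marker failure is only qualitative, so check several independent cultures.
2. **Include uncultured E14.5 lung in that run.** Proper staining there helps separate culture effects from reagent faults.
3. **Base acceptance on markers that pass.** Try EMCN, POSTN and either ACTA2 or TAGLN, because these generally keep their embryonic patterns.
4. **Require no mesothelial border on any surface.** Unless current-lot explants validate WT1 or ALDH1A2, write "not assessable" and skip coverage, since altered expression does not prove cell loss.
5. **Have a colleague grade coded current-lot slides.** Criteria that fail our working serum need revising.
6. **Grade the candidate blind.** Approve it if it matches the current lot on the retained markers, since those are the readouts we can interpret.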